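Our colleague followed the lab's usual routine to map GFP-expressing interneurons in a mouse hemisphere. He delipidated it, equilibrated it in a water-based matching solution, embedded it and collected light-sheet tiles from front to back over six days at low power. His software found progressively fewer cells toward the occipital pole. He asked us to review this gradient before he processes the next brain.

GFP in cleared tissue dims with both illumination and time at room temperature, so late tiles can lose detectable cells even at low power. His gradient follows acquisition order, and he should reimage the first tile before interpreting it.

For the next brain, he should mix 1 g of EDTP (Quadrol, distinct from EDTA) with each 99 g of medium, recheck the refractive index, and use this for equilibration, agarose and bath. Expect brighter GFP and slower, though continuing, loss. Evidence over days is largely qualitative, so he should first rehearse the schedule on treated and untreated slices.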